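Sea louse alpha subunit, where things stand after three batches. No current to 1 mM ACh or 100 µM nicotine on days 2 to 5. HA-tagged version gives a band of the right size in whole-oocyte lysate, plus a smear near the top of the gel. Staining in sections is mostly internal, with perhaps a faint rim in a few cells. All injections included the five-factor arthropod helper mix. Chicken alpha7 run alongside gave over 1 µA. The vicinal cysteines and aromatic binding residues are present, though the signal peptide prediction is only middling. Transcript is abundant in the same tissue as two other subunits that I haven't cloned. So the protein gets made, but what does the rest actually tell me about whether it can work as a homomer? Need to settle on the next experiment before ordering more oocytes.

It leaves the homomer question open. Internal staining suggests ER retention, the smear could be sample aggregation, and the binding residues say nothing about assembly. My best bet is a missing partner, followed by a poor signal peptide, then a surface receptor that desensitises too quickly to see.

1. I'd clone both co-expressed subunits before ordering oocytes, checking that your alpha's N terminus is complete and making a version with a proven signal peptide.
2. I'd compare untagged alpha alone, the signal peptide swap, both pairs and all three, at 10 ng per subunit with helpers, using fast ACh application. Alpha plus chicken beta2 is my fallback, as it often rescues arthropod alphas.
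3. If everything stays silent, I'd surface-biotinylate the tagged version, with a cytosolic protein control, to separate failed trafficking from failed gating. If it's stuck inside, try RIC-3 alone and with each other helper singly. Pooled helpers can suppress some nematode homomers, though that may not hold for arthropods.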